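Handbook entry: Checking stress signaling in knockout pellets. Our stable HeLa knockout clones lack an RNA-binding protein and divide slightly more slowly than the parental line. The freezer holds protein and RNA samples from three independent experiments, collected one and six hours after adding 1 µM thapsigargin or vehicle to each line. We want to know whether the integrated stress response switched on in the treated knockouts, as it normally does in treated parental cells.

Blots and target transcripts can miss mild activation to which cells have adapted over weeks, and that question calls for an ATF4 translation reporter. These samples were collected within hours of a high thapsigargin dose. The response in question is strong and acute, so use the standard assays.

1. Blot the one-hour samples for phospho-eIF2α and total eIF2α, because phosphorylation rises early. Keep phosphatase inhibitors in the buffer to preserve the signal.
2. Divide the phosphorylated signal by the total signal, using unsaturated exposures, so that loading differences do not resemble induction.
3. Measure CHOP and another ATF4 target, such as TRIB3, by qPCR in the six-hour samples, because transcription follows phosphorylation. Normalize to stable reference genes.
4. Compare each treated sample with its own vehicle control, counting independent experiments as replicates. Treated parental cells are a suitable positive control because they show the size of response being sought.
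5. Report activation if phosphorylation and transcripts rise reproducibly. If only parental cells respond, report that the knockouts' acute response is impaired.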